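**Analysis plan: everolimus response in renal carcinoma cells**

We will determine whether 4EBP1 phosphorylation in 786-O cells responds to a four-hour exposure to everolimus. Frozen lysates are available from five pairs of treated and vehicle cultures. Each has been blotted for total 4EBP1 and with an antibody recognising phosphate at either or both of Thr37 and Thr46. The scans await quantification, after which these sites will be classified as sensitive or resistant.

Classification will not rest on densitometry, because rising singly phosphorylated protein could cancel falling doubly phosphorylated protein. We will digest equal protein with trypsin, add equal heavy-isotope standards for both forms to every digest, and capture the peptides with the blotting antibody. Mass spectrometry will resolve the forms, which lie 79.97 Da apart. Each form's endpoint will be its treated endogenous/standard ratio divided by the vehicle ratio, then by the fold change of a separately captured unmodified 4EBP1 peptide. Reproducible loss of the double form will count as sensitivity, even with unchanged bands.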